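To get seed from wheat lacking the zinc storage transporter MTP1, growers wash the seedlings' roots and raise them in sand and perlite with almost no zinc. Ordinary compost holds enough to poison the mutant's flowers. Comparing compost with and without extra zinc thus gives no grain either way, and zinc seems irrelevant.

In general, a control is untreated only if nothing else delivers the treatment. Otherwise it moves toward the treated group, and the contrast shrinks.

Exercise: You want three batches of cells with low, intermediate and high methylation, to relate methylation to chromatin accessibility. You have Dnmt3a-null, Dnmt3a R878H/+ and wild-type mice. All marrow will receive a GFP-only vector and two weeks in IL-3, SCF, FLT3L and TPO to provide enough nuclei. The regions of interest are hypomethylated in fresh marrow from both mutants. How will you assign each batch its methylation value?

Solution: No batch receives a methyltransferase, just as the control wheat receives no zinc. Yet R878H/+ cells retain some DNMT3A activity, as compost retains zinc. Labelling them with their fresh value would understate their methylation. If their chromatin then resembled wild type, you might wrongly decide that moderate methylation loss has no effect.

Unlike the wheat, these cells show only part of the full response. They partly remethylate in culture, probably because it keeps DNMT3A plentiful, while null cells barely shift. Expect the middle batch to creep toward the top, leaving less difference to study or to rescue. Run a two-week pilot to see whether the three levels remain distinct. In the main experiment, split each harvest, measure methylation in one half and accessibility in the other, and rely on the null cells for the low end.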